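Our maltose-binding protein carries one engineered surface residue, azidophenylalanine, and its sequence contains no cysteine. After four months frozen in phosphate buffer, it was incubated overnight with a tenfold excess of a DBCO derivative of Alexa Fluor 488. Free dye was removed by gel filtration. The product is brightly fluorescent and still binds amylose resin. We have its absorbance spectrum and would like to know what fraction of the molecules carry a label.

Begin with what can react. Long storage followed by overnight labeling is risky for a cysteine and a maleimide, because the thiol can become trapped in a disulfide dimer while the dye slowly modifies lysines. This protein has no cysteine and cannot form that dimer. DBCO couples to the azide and has negligible reactivity toward amines, so the standard calculation applies. Skip reductants, which could destroy the azide.

Absorbances add, and each equals extinction coefficient times concentration times path length l. At the visible peak, only the dye absorbs, giving

[dye] = A_peak / (ε_dye × l).

Use the supplier's coefficient, which is roughly 72,000 M⁻¹ cm⁻¹. At 280 nm both components absorb, so subtract the dye's share:

[protein] = (A₂₈₀ − f × A_peak) / (ε_protein × l).

Here f is the supplier's correction factor for this DBCO derivative, and ε_protein is estimated from the sequence. Each molecule offers one azide, so [dye]/[protein] is the labeled fraction. Report that ratio and use the conjugate as intended.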